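Dear student,

Why might a defective receptor seem to bind normally? When receptors are held on streptavidin-agarose beads, the growth factor FGF1 can cling to the beads themselves, for unknown reasons, and be counted as receptor-bound. Empty beads expose the error. Whatever holds a sample may also collect its molecules. Now consider your plan.

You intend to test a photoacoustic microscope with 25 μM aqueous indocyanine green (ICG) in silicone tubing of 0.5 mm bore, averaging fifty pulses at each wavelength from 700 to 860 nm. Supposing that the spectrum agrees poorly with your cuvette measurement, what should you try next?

Your tubing, like the beads, offers ample surface and gets measured along with its contents. Dye lodged there, like stray FGF1, would count as sample, and could make a sound microscope look faulty.

On PTFE, aqueous ICG adsorbs and seems to aggregate. It images as a ring, with a peak about 20 nm redder and bands closer in height. For silicone this is only a suspicion, and an empty tube won't test it.

Instead, scan absorbance-matched copper and nickel sulfate beside the dye and water in identical tubes. Look for a dye ring among filled sulfate discs, then calibrate against copper. If nickel agrees with its cuvette spectrum while ICG disagrees, leave the wavelength axis alone and test another tube material.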